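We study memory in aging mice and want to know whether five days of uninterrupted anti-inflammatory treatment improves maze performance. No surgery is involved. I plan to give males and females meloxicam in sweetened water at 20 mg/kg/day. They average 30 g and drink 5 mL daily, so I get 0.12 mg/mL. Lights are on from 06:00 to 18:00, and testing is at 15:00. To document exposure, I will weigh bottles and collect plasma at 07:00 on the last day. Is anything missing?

Change the drug or its delivery before you start. Your concentration gives the right daily total, but most of it will be swallowed at night. Your 07:00 sample will catch a high level, while the maze test will fall near the trough. Five days at this dose can also damage the stomach and intestine and cause serious illness, particularly in females. Work through these steps with your veterinarian.

1. Estimate the daytime decline as 0.5^(hours ÷ half-life). With meloxicam's mouse half-life of about 2.3 hours and no drinking after 06:00, about 7% remains at testing and 3% at lights-off. Occasional sips will not reliably sustain it. Neither sweetener nor an earlier start solves this, and a higher dose risks more injury.
2. Choose a treatment with evidence of stable levels. Carprofen is a better-supported candidate for water bottles, though you must confirm that it suppresses the inflammation you care about. Sustained-release meloxicam might avoid the troughs but needs its own validation.
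3. Do not substitute daily meloxicam injections. A 5 mg/kg subcutaneous dose maintains estimated therapeutic levels for only about six hours, and repeating it often risks toxicity.
4. Pilot the new regimen in both sexes. Collect plasma at 06:00 and 18:00 on an early and a late treatment day. Track body weight, and examine several parts of the stomach and small intestine histologically, because patchy lesions can occur without outward signs. Normal nests and facial expressions do not establish safety.
5. Measure the treatment's own effects on activity, strength and temperature. On your proposed regimen, mice may grip more weakly, run about a degree warmer and temporarily cut their wheel running by nearly half. Such changes could distort maze results without any change in memory.

The meloxicam evidence is limited to one strain and one oral dose, and its therapeutic range is borrowed from dogs and cats. Tissue effects may also outlast plasma levels, so measure your inflammatory marker in tissue collected at the testing hour.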